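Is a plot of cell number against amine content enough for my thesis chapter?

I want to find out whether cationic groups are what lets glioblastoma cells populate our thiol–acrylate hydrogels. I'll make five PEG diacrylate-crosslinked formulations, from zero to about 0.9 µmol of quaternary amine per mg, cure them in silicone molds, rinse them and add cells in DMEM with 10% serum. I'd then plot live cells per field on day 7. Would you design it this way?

I would make two curves, because the shape of that plot depends on what happens to the gels after curing. With rinsing alone, the top formulation does well and the neutral and weakly charged ones do badly, so charge looks essential. After dialysis and ethanol, neutral gels hold roughly ten times as many live cells at a week and about equal the top formulation. Weakly charged gels gain somewhat less, and highly charged ones don't gain. The treatment might extract loose polymer or solvent, or it might alter the gel, but the cause hasn't been identified.

1. Using sterile ingredients, cast enough of all five formulations for a rinse-only arm and a treated arm. It is essential that the zero-charge gel appears in both.
2. Dialyze the treated arm's cured gels against water for several days, then immerse them in 70% ethanol for 1 hour. Keep both steps and these times, as neither a single step nor a shorter schedule is established.
3. Wash both arms three times with PBS and hold them in medium for 1 hour at 37°C.
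4. Seed everything in the same run, including plastic controls.
5. Count live and dead cells on days 3 and 7, and note whether they are spread or round.
6. Compare the distance between charged and neutral gels on the two curves.

Don't expect treated gels to match plastic. Cells on the weakly charged ones spread early but are mostly round at a week, and the highly charged ones carry more dead cells after treatment.

This is established for one glioblastoma line on one gel family, so base the chapter on your own two curves. If charge still wins, say that its advantage survives this treatment, without claiming that the gels are free of residues. If the neutral gel draws level, say that your cells colonize treated gels without charge, and use treated gels for the rest of the thesis.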